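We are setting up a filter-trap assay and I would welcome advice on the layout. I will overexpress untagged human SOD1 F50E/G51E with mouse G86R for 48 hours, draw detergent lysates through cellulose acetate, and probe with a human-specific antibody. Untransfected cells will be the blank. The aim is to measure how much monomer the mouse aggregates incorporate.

Your blank misses what the monomer does alone. By 48 hours it pellets from detergent about as strongly as A4V, presumably because it cannot dimerize, and it may stay on your filter too. Its fluorescent fusions look soluble, so imaging won't settle this.

Express your exact monomer, human wild type and A4V separately under your planned conditions. Over three repeats, compare pellet-to-supernatant ratios and filter the same lysates. If the monomer clearly exceeds wild type, require independent evidence of association before calling the spots incorporation. Add those three samples to your first membrane.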